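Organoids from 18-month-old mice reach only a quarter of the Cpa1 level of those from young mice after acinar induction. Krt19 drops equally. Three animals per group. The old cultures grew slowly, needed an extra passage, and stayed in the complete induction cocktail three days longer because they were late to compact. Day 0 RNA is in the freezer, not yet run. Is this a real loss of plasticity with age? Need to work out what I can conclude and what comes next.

I can't call this lost plasticity yet, because age is confounded with passage and induction length. The extra passage and extra three days could each lower Cpa1. If the cocktail contains dexamethasone or picropodophyllin, these help start redifferentiation but can blunt the late rise in acinar enzymes when left in. Krt19 falls either way, so the equal drop suggests both groups lose ductal character, but doesn't establish acinar conversion.

I'll run the day 0 RNA first, alongside the endpoints, for Cpa1, Ptf1a, Amy2 and Krt19. Similar fold induction per mouse would point to a lower starting level, while equal baselines would leave a real induction gap to explain.

Next I'll repeat at matched passage and density, harvesting both ages at the standard time and three days later, ideally with five or six mice each. If either drug is present, I'll withdraw it on day 4 regardless of compaction, keeping parallel wells in the complete cocktail to check its effect. Catching up means delay, and a late fall in both ages in complete cocktail implicates prolonged induction. A persistent deficit across acinar markers and amylase protein, even after withdrawal, would support reduced plasticity.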